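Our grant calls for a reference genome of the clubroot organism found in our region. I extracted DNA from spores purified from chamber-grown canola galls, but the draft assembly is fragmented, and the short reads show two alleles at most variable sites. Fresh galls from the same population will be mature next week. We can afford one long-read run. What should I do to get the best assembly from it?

Those double alleles suggest several genotypes, which deeper sequencing would still leave mixed. Purify first, but skip single spores, which rarely infect. Digest next week's galls, pick intact spore-filled host cells, and rinse each free of outside spores. Release each cell's contents onto its own pot of susceptible seedlings. Most should produce galls and, despite having thousands of founders, be nearly pure.

Compare isolates and parent using 40× short reads and identical filters that preserve mixed calls. Spend your long-read run on an isolate whose mixed SNPs are about 1% or less of called SNPs.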